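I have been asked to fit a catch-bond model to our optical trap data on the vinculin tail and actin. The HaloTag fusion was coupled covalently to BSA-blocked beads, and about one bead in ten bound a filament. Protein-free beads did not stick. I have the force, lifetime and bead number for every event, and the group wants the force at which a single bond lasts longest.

Before fitting, I need to know which beads bound again. Despite covalent coupling, a bead can bind just once, probably because load pulls adsorbed protein off the BSA. Such lifetimes may run short, and protein-free beads cannot expose this. I will require two separate loaded events before calling a bead active or using its lifetimes, keeping one-time binders in the total tested. How often this happens is not established, so I will request identically treated beads with the full fusion but no HaloTag ligand. If those pass, we need better washing or a higher cutoff.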